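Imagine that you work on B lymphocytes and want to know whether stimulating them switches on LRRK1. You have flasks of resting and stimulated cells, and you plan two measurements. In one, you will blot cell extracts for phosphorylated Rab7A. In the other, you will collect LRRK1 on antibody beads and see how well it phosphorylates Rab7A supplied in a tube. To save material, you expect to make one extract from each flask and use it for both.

These two signals are made at different moments. The first is written inside the cell, so lysis need only release and protect it. The second is made on your bench, by an enzyme that has been through your buffer.

Now suppose you reach for 1% Triton X-100. It extracts Rab7A well, and your first measurement is fine. It also delivers a handsome LRRK1 band, but that kinase has low activity, and nothing about the band warns you. Use 0.3% CHAPS or 1% digitonin and you collect a similar amount of enzyme that behaves more like recombinant LRRK1. The price is that you extract only around half the Rab7A.

So divide your cells before lysis. Use Triton for the direct blot, and use CHAPS, followed by Triton-free washes, for the beads. Express bead activity as phosphorylated over total Rab7A, divided by the LRRK1 signal, and never compare raw lysate bands between detergents.

Does Triton break up an active multimer? That idea is untested. Even the activity loss rests on sparse evidence from another cell type, so try both detergents on your lymphocytes against a recombinant standard.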